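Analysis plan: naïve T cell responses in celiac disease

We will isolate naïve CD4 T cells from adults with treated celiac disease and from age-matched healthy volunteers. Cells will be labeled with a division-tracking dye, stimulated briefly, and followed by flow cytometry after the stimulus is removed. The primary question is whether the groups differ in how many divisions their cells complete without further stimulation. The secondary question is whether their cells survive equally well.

The primary estimate will come from wells containing both IL-2 blockers and added IL-2. Blockade controls for variable endogenous production, but used alone it causes cell loss that makes the late plateau unreliable. With CD25 also blocked, IL-2 at roughly threefold the neutralizing capacity is expected to sustain survival without prolonging division.

1. Labeled cells will receive one anti-CD3/CD28 bead per cell and 100 U/mL IL-2 for 42 hours. We will then remove the beads, wash twice, and count a baseline sample.

2. Primary wells will contain complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2. Every donor will also have antibodies-only and medium-only wells.

3. On each of four days, we will record the absolute live count N_i in each generation i and derive the cohort number C_i = N_i/2^i. Survival will be ΣC_i relative to baseline, and mean division number will be Σ(i × C_i)/ΣC_i.

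4. Because the concentrations originate from one laboratory, a pilot will precede the main work and establish the survival gain. We will proceed if supplementation raises late cohort totals, leaves the decline of Myc similar, and gives the same mean division number as antibodies alone wherever both have adequate counts. If it increases division, we will reduce the dose and repeat the pilot.

5. The primary endpoint will be each donor's maximum mean division number in the supplemented wells. We will report the group difference with a confidence interval, treating the donor as the unit of analysis.

6. Survival will be compared across all three conditions, since blocking and supplementing can each conceal differences in IL-2 production. A difference confined to plain medium will prompt measurement of supernatant IL-2 and surface CD25 before any claim about intrinsic survival.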